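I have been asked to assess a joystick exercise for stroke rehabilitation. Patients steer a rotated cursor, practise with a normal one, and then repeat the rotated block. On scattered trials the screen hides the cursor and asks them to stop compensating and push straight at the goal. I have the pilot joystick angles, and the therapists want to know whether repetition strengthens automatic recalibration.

My worry is that patients will remember their steering trick and not always drop it on request. Since Δprobe ≈ Δimplicit + λ × Δaim, where λ is the fraction retained, greater early aiming could make unchanged or weaker recalibration look stronger. I will instead collect intended direction before every movement in both blocks, subtract it from joystick angle, and close each block with ten no-feedback cycles aimed at the goal. Normal-cursor practice itself suppresses later adaptation, so I will judge any decline against first-time patients given equally much of it.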